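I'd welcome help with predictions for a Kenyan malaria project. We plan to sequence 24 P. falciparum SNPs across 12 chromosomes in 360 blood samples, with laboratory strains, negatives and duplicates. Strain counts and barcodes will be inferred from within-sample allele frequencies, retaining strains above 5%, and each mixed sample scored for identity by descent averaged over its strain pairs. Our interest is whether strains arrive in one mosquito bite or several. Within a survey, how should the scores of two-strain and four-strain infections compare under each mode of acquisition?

Strains from separate bites should be roughly as unrelated as parasites from different people, whether there are two or four. Strains from one bite are often siblings from recombination in the mosquito, so they should score higher, roughly 0.5 for full siblings and 0.25 for half siblings.

Could the calculation itself link score to strain count? Both come from the same reconstruction, and four strains supply six pairs against one. That would inflate a sum or a maximum, but you are taking the mean, whose expectation doesn't grow with the number of pairs. Four barcodes are harder to reconstruct, yet at any mixed biallelic site either three or four of the six pairs differ, however the alleles are assigned. Misassignment therefore affects the average much less than individual pairs. With 24 SNPs, single scores will be noisy, but group averages should distinguish siblings from unrelated strains.

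The biological expectation therefore holds. With separate bites, both groups should sit near the survey's background relatedness. With single bites, both should sit well above it, with no necessary trend between two and four strains. If two-strain infections usually come from one bite while reaching four takes several, the four-strain scores should be lower. For example, two unrelated pairs of full siblings would average about 0.17, against 0.5 for one pair alone.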